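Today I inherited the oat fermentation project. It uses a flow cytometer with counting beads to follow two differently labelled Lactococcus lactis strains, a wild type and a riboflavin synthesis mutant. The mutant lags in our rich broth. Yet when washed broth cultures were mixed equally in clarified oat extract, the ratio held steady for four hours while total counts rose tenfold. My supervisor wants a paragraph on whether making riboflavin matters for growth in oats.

A tenfold rise is only a little over three doublings. Could the mutant manage that without any new riboflavin? It can take the vitamin up from broth, its flavins stay inside during washing, and they work catalytically. By dilution alone, the available doublings are roughly log2(starting content/minimum content needed in oat extract). A tenfold surplus would explain our flat ratio. The lag in broth tempts me to call the cells empty, but they may simply need less in oats.

What matters most is running down that store before the competition starts.

1. I'll check whether the mutant requires riboflavin in defined medium. If it does, leaving it out entirely will give me no usable culture.
2. I'll run a dilution series and pick a concentration that caps yield without killing cells. I'll verify that by plating, since the cytometer can count dead cells too.
3. I'll grow each strain in that medium with limiting and generous riboflavin, so I can distinguish depletion from the change of medium.
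4. I'll compete matched pairs in extract with and without added riboflavin, working out the rescue dose separately.
5. I'll take baseline counts after transfer, record initial losses separately, and calculate log2(final count/initial count) for each strain.
6. I'll start more dilute and follow more generations, looking for a late plateau. Single-strain cultures will show whether the wild type is feeding the mutant.

If only the depleted mutant falls behind and riboflavin restores it, stored flavin probably concealed the requirement. If rescue fails, I'll consider starvation damage, poor uptake or another job for an intermediate, testing the last with early and late pathway mutants. Sustained normal growth after depletion would make the step dispensable here.

I'm extrapolating from growth evidence on another cofactor in one other species, so I won't assume the outcome. Today's paragraph will say only that broth-grown cells showed no defect over four hours.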